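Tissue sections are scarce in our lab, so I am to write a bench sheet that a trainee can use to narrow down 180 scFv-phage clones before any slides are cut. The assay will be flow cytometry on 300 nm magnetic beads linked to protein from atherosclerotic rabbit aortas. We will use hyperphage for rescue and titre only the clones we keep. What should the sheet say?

The line to print in bold is "Do not spin or wash before adding anti-pVIII." Anyone trained on ELISAs will want to clear away free phage first. Here an early spin makes even scFv-free phage give higher, noisier readings between 10^9 and 10^10 pfu/mL, so we could waste slides on clones that merely grow well. With antibody first and washing afterwards, the blank stays low over the hundredfold span from 10^8 to 10^10 pfu/mL.

My draft has four steps:

1. Leave 100 µL of supernatant with 40 µL of beads overnight at 4°C. Treat a known binder and scFv-free controls (10^8, 10^9 and 10^10 pfu/mL) identically.
2. Put mouse anti-pVIII into that same liquid at 1 µg/mL for an hour at room temperature.
3. Pellet at 8,000 × g for 10 minutes and wash once in PBS.
4. Apply Alexa 488 anti-mouse at 3.75 µg/mL and read 10,000 events.

I'll set the pass mark at twice the controls' averaged geometric mean, and reserve slides for passing clones once they are titred and sequenced.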